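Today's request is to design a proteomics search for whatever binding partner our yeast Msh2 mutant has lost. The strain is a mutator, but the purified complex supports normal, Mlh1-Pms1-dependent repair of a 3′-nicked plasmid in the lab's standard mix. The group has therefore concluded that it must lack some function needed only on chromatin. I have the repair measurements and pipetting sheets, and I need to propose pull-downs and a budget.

The whole budget rests on endonuclease activation being intact, and one reaction mix cannot tell me that. Around 100 mM KCl, repair can go through Mlh1-Pms1 and reach normal levels with a mutant that activates it badly at 140 mM. I could spend months hunting for a partner when the fault lies among proteins already in our freezer.

My first budget item will be a check of that premise. From the sheets, I will sum concentration times volume for every salty addition, storage buffers included, and divide by the volume at each stage. Then I will set up mutant and wild type at totals of 100 and 140 mM, for repair and for nicking alone. Since 140 has little evidence behind it as a general cutoff, I will step down if wild type loses activity.

I want three independent values of (mutant − background)/(wild type − background) per condition. If they sink with added salt, I will redirect the project toward Mlh1-Pms1 activation. Otherwise the pull-downs become more reasonable, although a sliding-clamp defect could also escape the nicking test.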